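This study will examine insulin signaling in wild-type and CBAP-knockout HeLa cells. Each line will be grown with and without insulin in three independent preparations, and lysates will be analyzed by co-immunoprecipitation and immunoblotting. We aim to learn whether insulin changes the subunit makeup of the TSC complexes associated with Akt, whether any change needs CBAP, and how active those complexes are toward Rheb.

Each band in a co-immunoprecipitation sums all the complexes that the bait recovers, and only a minor fraction of TSC comes down with Akt. In Jurkat cells, CBAP loss increases TSC1 in pan-Akt eluates, yet TSC1, TSC2 and TBC1D7 baits register nothing, most likely because unchanged complexes swamp that fraction. The same advantage is not established for insulin, so we will start with Akt as bait and check a subunit bait beside it.

1. Starve cells for 24 hours, then give the treated dishes 1 μM insulin for 15 minutes.
2. Lyse in buffer containing 1% Triton X-100 and 1% deoxycholate.
3. Precipitate with pan-Akt antibody, which recognizes the total protein. This is the step on which the answer depends. Include an IgG control and, as material permits, a TSC2 pulldown.
4. Blot each eluate for Akt, TSC2 and TSC1. Calculate TSC1/TSC2 and TSC2/Akt, and compare insulin with no insulin within each preparation.
5. Score a changed TSC1/TSC2 with steady TSC2/Akt as altered composition of the recovered pool. Score a joint fall of both subunits as reduced binding. A flat TSC2 pulldown will not overrule either result.
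6. Measure GAP activity toward Rheb on the Akt pulldown itself, starting from 5 mg of lysate, with TSC2-knockout cells for background.

In wild-type HeLa cells, expect insulin to lower Akt-bound TSC1 by about half while Akt-bound TSC2 holds steady. That fall disappears without CBAP. Knockout does not raise Akt-bound TSC1 in starved HeLa cells, so similar baselines are no sign of failure.

A lower ratio could mean that Akt dislodges TSC1 or that it captures TSC2 already lacking it. We will reserve the word remodeling until we have tested a kinase inhibitor and looked for TSC1 release from preformed complexes. Our primary endpoint will be the insulin-induced change in TSC1/TSC2 in the pan-Akt eluate of each line.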